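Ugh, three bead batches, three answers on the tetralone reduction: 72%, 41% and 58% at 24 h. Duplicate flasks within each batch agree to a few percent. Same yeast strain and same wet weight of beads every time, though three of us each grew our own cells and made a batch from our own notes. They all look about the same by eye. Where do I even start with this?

Start with the cells. Your duplicates show that the reaction and analysis are repeatable, and yeast reductase activity varies considerably with growth conditions. Put the three sets of notes side by side and check these in order:

1. Compare medium, aeration, harvest time and storage. Cells harvested before and after glucose runs out can behave quite differently, so agree on one inoculum, harvest point and storage limit.
2. Work out the cells per gram of beads. Equal bead weight doesn't mean equal biomass, because pellets hold different amounts of water and beads shrink while curing. Set the slurry by OD and dose the same fraction of each batch.
3. Measure twenty beads from a photograph beside a ruler, and compare gel recipes. Larger or denser beads slow diffusion, so share one needle and recipe, such as 2% alginate cured for 30 minutes in 0.1 M calcium chloride.

To settle it in one experiment, each grow a culture and assay it as free cells at matched OD, then each make beads from one pooled slurry. Scatter among the free cells points to growth, while scatter among the beads points to preparation. Sample at about 4 hours as well as 24, since early rates show differences better.

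If a shared protocol still scatters, grow one large lot for each series and include a reference flask every time.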